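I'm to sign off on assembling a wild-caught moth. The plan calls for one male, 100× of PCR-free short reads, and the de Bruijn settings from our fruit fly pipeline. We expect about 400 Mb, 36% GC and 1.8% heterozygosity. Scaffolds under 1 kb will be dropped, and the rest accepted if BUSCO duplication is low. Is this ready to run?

Most people would ask whether there are enough reads, but 100× is ample. What bothers me is borrowing one setting for a process that has to decide whether similar things are the same thing. If it judges too many to be distinct, its output becomes redundant. With chromosomes, this probably happens as divergent alleles take separate paths through the graph.

The moth's two parental genomes offer plenty of such decisions, and our acceptance test could miss the damage. The length filter would remove most of the telltale fragments, while broken duplicate genes may score as fragmented or missing in BUSCO. We could approve a failed assembly and blame its gaps on the moth.

In nematodes, a tiny parameter change can shatter a heterozygous assembly, adding about 50% in redundant short pieces while dropping real sequence. For a moth that is only a suspicion, and I can't borrow the good settings either, so the plan needs a test added.

I'll get haploid size and heterozygosity from the raw k-mer spectrum, assemble with our usual values and their immediate neighbours, and total each result at both 200 bp and 1 kb. A steep fall between the totals counts against a run. Then I'll map the reads back, deduplicate and call SNPs. I'll reject any overlong assembly with depressed depth and SNP density, and accept a contiguous one that agrees with the k-mer figures.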